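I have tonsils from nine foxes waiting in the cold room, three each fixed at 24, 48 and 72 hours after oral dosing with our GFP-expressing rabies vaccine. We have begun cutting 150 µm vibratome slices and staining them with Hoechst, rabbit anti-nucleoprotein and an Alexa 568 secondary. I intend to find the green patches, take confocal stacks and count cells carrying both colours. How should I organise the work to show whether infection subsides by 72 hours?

Change both your search and your count to rely on nucleoprotein (N). At 24 hours it coincides with GFP, but at 48 and 72 hours cells can be full of N without being green. Your proposed rule would omit them and could make infection seem to subside.

Sample slices systematically, retaining the surface epithelium, and locate foci in 561 nm tile scans. Collect sequential stacks at 405, 488 and 561 nm. Score a nucleated cell as infected if its cytoplasmic N exceeds a cutoff from unvaccinated and secondary-only controls, then note its GFP status.

For each fox, report double-positive, N-only and GFP-only counts. Verify inclusions in N-only cells, and examine GFP-only cells for autofluorescence or poor antibody penetration. Add the first two counts and divide by the entire surveyed volume, including tissue without foci.

Plot this density alongside GFP density and the fraction of N-positive cells lacking GFP. That fraction has no established value, as the evidence is slight. A fall confined to the green counts points to reporter loss.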